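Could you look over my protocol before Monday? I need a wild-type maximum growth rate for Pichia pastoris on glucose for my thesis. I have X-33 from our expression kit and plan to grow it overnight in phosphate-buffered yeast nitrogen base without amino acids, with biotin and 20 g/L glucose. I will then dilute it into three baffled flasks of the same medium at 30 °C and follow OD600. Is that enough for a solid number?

Change the strain if you can, because the right source of a wild-type value is the unmutagenized ancestor, Y-11430 (CBS7435). Although sold as wild type, X-33 has a defective His4 (C557G) and grows slowly without histidine. Your protocol could measure how fast it makes histidine and underestimate its maximum on glucose. It also inherited over 70 other mutations from GS115, which no histidine dose will correct.

If you keep X-33, proceed as follows.

1. Add filter-sterilized L-histidine to both the overnight culture and the flasks. Your glucose should yield about 10 g/L dry cells, needing roughly 10–15 mg histidine per gram, so start at 150 mg/L. The customary 40 mg/L could run out.
2. Run triplicates at 0, 150 and 300 mg/L, ideally beside Y-11430.
3. Read OD hourly, and take µ as the slope of ln(OD) against time during exponential growth.
4. Accept 150 mg/L if doubling it gives no further increase. Otherwise, raise the dose and repeat.

In your thesis, state the strain and supplement next to the rate.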